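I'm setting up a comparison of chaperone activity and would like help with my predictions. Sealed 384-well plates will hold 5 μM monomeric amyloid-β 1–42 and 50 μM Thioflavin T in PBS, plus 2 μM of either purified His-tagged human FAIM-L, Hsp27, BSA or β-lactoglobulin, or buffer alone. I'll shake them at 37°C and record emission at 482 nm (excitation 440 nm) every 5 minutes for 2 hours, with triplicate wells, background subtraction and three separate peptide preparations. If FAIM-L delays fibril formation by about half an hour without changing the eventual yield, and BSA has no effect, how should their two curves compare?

If these curves misled you despite clean controls, the likeliest hidden step would be the conversion of fibril mass into fluorescence. A protein-plus-dye blank cannot reveal whether FAIM-L takes dye away from fibrils or covers their binding sites, and the control proteins cannot exclude an effect peculiar to FAIM-L.

Dye sequestration is too small to matter. Even if each FAIM-L molecule bound one or two dye molecules, 2 μM protein would remove only 4–8% of your 50 μM Thioflavin T, leaving a large excess over fibril sites. Coating of fibrils is possible at this protein-to-peptide ratio, but it would tend to lower the plateau. To mimic a half-hour delay with full recovery, it would have to hide early fibrils and then stop hiding them, and nothing here suggests that. Adding FAIM-L to finished fibrils and looking for a prompt drop would settle it if the plateaus differed.

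The other possibility is that recording ends before the delayed reaction does, making slower growth look like lower yield. That requires the BSA curve to level off later than about 90 minutes. Shaken amyloid-β 1–42 at 5 μM and 37°C can reasonably finish sooner, and a trace still climbing at two hours would be obvious, so you could simply keep reading.

Under your assumptions, the background-subtracted BSA curve should overlie the buffer-only aggregation curve, with a lag, a steep rise and a plateau. The FAIM-L curve should have the same general shape, shifted about 30 minutes later, or six readings. It will lie below BSA during the rise and then catch up to approximately the same plateau. Compare the times to half-maximal fluorescence, since the endpoint alone would miss the effect.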